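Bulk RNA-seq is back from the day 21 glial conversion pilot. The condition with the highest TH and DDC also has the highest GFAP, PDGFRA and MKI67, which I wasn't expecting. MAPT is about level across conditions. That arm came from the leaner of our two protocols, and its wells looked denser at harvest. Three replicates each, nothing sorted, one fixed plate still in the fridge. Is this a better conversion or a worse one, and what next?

My best bet is a better dopaminergic conversion in a more mixed culture. Lean medium without CHIR99021, SMAD inhibitors and valproate can give more TH neurons from glial progenitors while letting unconverted glia keep dividing. If that is how your protocols differ, it fits the higher MKI67, glial markers and density, and need not mean poorer neurons. Level MAPT fits too, since TH yield can rise with little change in total neurons. Still, bulk RNA cannot separate more TH neurons from more TH per cell, or TH in incompletely converted glia.

1. Stain the fixed plate for TH, MAP2 or HuC/D, and Ki67, with DAPI. Use other wells for TH with GFAP and PDGFRA.
2. Count TH-positive neurons per well, per neuron and per nucleus, which separates yield, dopaminergic share and purity.
3. Check that the pattern holds in all three replicates, and look at SLC6A3, SLC18A2, RBFOX3 and SYN1. These are more informative than TH and DDC, which the conversion factors can induce directly.

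If there are more TH neurons among separate dividing glia, keep the lean protocol and, if the glia get in the way, try lower seeding density or 48 hours of 1 to 2 µM AraC once neurons appear. If TH sits in cells with glial markers and morphology, conversion is incomplete, so add the fuller protocol's components back individually, leaving any CHIR until last because even brief exposure can lower TH yield. If TH neuron counts are similar, choose the cleaner culture.

I would hold off on more sequencing until you have seen that plate.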